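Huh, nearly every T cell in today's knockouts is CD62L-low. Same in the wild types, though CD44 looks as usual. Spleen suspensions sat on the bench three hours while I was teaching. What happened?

Most likely the cells shed their CD62L during those three hours on the bench. The protease ADAM17 readily clips it from T cells when they are stressed or left standing at room temperature, and ATP and NAD released from damaged splenocytes drive shedding through P2X7. With both genotypes affected and CD44 unchanged, this points to handling rather than real activation or a knockout phenotype.

The other possibility is a staining failure, such as antibody left out of the mix or a degraded tandem dye. B cells shed CD62L too, so they won't settle it. The quickest test is to split a fresh wild-type spleen, keep half on ice and half on the bench for three hours, and stain both with today's vial. If only the bench half is low, it was shedding. If both are low, try another vial and check the detector and compensation. In a young mouse, most T cells should be CD62L-high.

Next time, collect into cold medium or PBS with 2% serum, keep red cell lysis brief, and stain at 4°C for 20 to 30 minutes. On teaching days, leave the spleens whole in medium on ice and mash them afterwards, or stain first, fix in 1 to 2% paraformaldehyde for 15 minutes, wash and acquire later. If a warm step is unavoidable, an ADAM17 inhibitor such as TAPI-1 helps when included from the start.

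Don't use today's CD62L data to call naïve, central memory or effector memory subsets. CD4, CD8 and CD44 frequencies are probably usable if viability was good, so you can still compare CD44-low and CD44-high cells, but be wary of CD27, which is also shed. Leftover cells may regain CD62L after overnight culture, though that won't reliably reflect their state in the mouse, so the subset comparison needs fresh spleens.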